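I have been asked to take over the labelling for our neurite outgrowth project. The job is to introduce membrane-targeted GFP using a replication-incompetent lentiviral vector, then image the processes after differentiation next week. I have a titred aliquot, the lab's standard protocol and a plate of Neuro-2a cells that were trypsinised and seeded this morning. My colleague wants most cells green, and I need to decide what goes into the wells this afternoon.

Could anything keep the vector from these cells? With established primary neurons, I would suspect the hyaluronan-rich coat that accumulates during maturation, and I would include fresh hyaluronidase at 10–30 U/mL for at least the first two days of exposure. But I have a dividing cell line, passaged only hours ago, with no mature neuronal matrix around it. Differentiation comes after the vector has entered. I therefore have no reason to digest anything. I will transduce by the standard protocol and check the green fraction as usual.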